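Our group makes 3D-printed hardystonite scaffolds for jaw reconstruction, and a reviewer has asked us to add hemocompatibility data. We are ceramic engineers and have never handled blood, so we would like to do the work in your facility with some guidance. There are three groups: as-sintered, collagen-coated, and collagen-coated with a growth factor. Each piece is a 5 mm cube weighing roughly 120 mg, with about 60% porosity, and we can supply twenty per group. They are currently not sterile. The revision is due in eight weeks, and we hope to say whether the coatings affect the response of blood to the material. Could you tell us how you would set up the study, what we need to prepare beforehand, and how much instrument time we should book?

We would run hemolysis, plasma clotting and platelet adhesion with three donors, which fits eight weeks and shows substantial coating effects. Per group, allow twelve cubes for hemolysis (duplicates per donor at two times), three for clotting, three for platelets and two for blanks.

1. Start ethics approval, biosafety training and hepatitis B vaccination checks now, as these cause most delays. Send us the reviewer's wording and the growth factor's identity.
2. In weeks one and two, sterilize bare cubes by dry heat and coat aseptically, since autoclaving damages proteins. If all are already coated, treat every group with ethylene oxide and aerate thoroughly. Supply masses and soaking pH.
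3. In week three, practice with print rejects or offcuts. Prewet cubes in saline, because trapped air distorts results.
4. In weeks four to six, test fresh citrated blood. Adapt ASTM F756 for hemolysis, using separate tubes for 3 and 24 hours at 37 °C, each time with its own positive, negative and blood-free controls. Hardystonite keeps releasing ions, so the early reading alone could miss lysis or a coating effect. Report both, noting that closed tubes probably exaggerate late damage. Measure PT and aPTT on exposed plasma against unexposed plasma. For adhesion, incubate in platelet-rich plasma for an hour, then fix for SEM.

Provisionally book three full bench days plus one for training, with one plate reader hour and two coagulometer hours each day, another reader hour each following day, and two SEM half days. That leaves a fortnight for writing.

Expect collagen to increase platelet adhesion, which can be useful in a bone defect. Extra flat discs would make imaging much easier.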